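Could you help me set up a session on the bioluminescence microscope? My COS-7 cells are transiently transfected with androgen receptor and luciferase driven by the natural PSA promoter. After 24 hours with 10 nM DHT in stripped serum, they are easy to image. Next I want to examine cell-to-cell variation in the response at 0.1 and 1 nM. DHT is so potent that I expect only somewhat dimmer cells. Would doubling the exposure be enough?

Longer exposure may only record basal expression. Despite DHT's tight binding, the PSA promoter can fall from strong induction at 10 nM to almost none at 1 nM. For your doses, try a reporter with two hormone response elements and a TATA box, which can respond well at 1 nM, though weakly at 0.1 nM.

Experience differs across laboratories, so check before booking. Test both constructs together with vehicle and 0.1, 1, 2, 3, 5 and 10 nM, then image whichever clearly exceeds vehicle at your intended doses.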